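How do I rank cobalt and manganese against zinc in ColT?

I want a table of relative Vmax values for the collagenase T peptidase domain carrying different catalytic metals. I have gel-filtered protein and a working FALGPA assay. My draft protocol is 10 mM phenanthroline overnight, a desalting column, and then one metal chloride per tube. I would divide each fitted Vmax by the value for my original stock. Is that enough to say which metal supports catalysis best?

Your ranking depends on having enzyme that can be reactivated, and this protocol may not provide it. After a night in phenanthroline, the domain keeps roughly half its activity and regains essentially nothing from zinc, calcium or both. All your tubes could look alike, and you would be tabulating leftover activity. EDTA allows recovery, but zinc needs calcium alongside it.

Establish that recovery before comparing metals.

1. Hold the protein overnight at 4 °C in 10 mM EDTA, with a parallel mock.
2. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, adding no metals, and dilute to 0.1 mg/ml.
3. Incubate aliquots of both preparations for 30 minutes at 4 °C with buffer alone, 10 µM ZnCl₂, 10 mM CaCl₂ or the combination.
4. Follow absorbance at 345 nm at 25 °C in corresponding buffers, using about 10 µg/ml protein and 0.03 to 3.5 mM FALGPA. Add a stripped control assayed in 1 mM EDTA for the lowest baseline.
5. Fit v = Vmax[S]/(Km + [S]), repeating the triplicates independently.
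6. Use the mock with zinc and calcium as your denominator. Your stock could be only half active, which would inflate every entry twofold.

The combination should give about four times the stripped activity. Not every lab sees the same behavior, so run a phenanthroline arm once to check the choice on your material.

When zinc rescue works, test cobalt and manganese with 10 mM calcium present throughout. Titrate each, since Tricine binds these metals to different degrees. Compare them with the calcium-only sample, because substantial activity survives stripping and cannot be credited to the new metal. Differences of around 20% may just be scatter.

The zinc pattern does not tell you whether substitutes will load, and your ranking will apply only to this domain and peptide.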